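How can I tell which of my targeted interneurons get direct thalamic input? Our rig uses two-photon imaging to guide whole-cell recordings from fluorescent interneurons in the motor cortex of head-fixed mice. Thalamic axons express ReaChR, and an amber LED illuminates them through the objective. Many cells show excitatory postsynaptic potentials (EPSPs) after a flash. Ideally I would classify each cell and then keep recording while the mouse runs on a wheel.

Calibrate a latency criterion with tetrodotoxin (TTX) in separate sessions, then use it without drugs during running. Leave out the 4-aminopyridine (4-AP) that slice protocols call for. With strong illumination in vivo, direct EPSPs survive TTX alone while relayed ones drop out, so you would be adding a convulsant for nothing. This holds for ReaChR as well as ChR2.

1. Measure the light under the objective and set it to about 20 mW across roughly 400 µm. Weak light can make direct responses late. Record EPSP size and onset using 2 ms pulses, both single and in short trains.

2. Apply 1 mM TTX to the exposed cortex, allowing for dilution by your immersion fluid. This is about a thousand times a slice concentration, but less might leave deeper neurons able to relay excitation.

3. Wait until injected current no longer fires the cell, then replay your stimuli. Score a persisting EPSP as a connection and a vanished one as no detectable direct input.

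4. In a few cells, verify that the remaining response is synaptic by eliminating it with topical 20 mM NBQX and 30 mM AP5. Inspect sections for cortical cell bodies expressing ReaChR, since these could imitate thalamic input.

5. With around 15 cells, plot the pre-drug onsets by outcome and pick the best dividing value. Direct EPSPs should start within about 5 ms. If the distributions overlap much, stay with TTX.

6. Otherwise, apply that value to your running mice with the optics unchanged, and check against a known connectivity pattern if one is available.

Support comes from a modest amount of work in mouse motor cortex, and weak connections may be missed. Calibrate again if you go deeper, dim the LED or get poorer expression. Should a pathway known to be direct fail in TTX, examine illumination and expression before turning to 4-AP.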